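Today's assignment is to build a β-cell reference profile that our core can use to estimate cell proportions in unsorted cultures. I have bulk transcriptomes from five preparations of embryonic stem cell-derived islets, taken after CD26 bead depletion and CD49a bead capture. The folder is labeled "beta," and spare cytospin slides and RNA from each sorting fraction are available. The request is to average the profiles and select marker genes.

Whatever I average will become the software's definition of a β cell, so what else could be in those tubes? This sort can retain δ cells, potentially at 15 to 20 percent. SST and HHEX could then enter my signature, and later analyses would count δ cells as β. An insulin/SLC18A1 slide would show those cells only as unlabeled nuclei.

I therefore need insulin paired with somatostatin, plus DAPI. In uncrowded fields, I'll tally 500 cells per preparation as positive for either hormone alone, both or neither. Insulin-only cells divided by 500 estimate purity, while somatostatin-only cells divided by 500 give the δ share. Findings elsewhere are inconsistent, so I can't borrow a correction factor.

I'll cross-check by qPCR for INS, GCG and SST in all three fractions, looking for SST peaking in the captured CD49a+ cells. If δ cells are plentiful, I won't release the average as a pure reference. I'll describe it as a mixture and verify key markers by co-staining against each hormone.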